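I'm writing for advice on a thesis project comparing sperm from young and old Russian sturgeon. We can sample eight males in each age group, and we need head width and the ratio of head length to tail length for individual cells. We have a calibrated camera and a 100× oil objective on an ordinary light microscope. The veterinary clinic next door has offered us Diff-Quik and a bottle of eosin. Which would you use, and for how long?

I would decline both and buy Spermac. Either offered stain can swell Russian sturgeon heads, and Diff-Quik's fixative does not prevent it. Cutting exposure to a few seconds leaves barely visible tails with Diff-Quik and poor outlines with eosin. Your ratio needs an undistorted head and a complete tail together.

Put each smear in the Spermac fixative for 5 minutes, followed by 15 minutes of air-drying at 37 °C. Next come solutions A, B and C, for 1 minute each, with a wash in tap water after all three individual baths. Once the slides are dry, photograph about 30 cells per fish at 1000×. Treat the acrosome as head and the midpiece as tail, and list cells with a reacted acrosome's filament separately.

The evidence behind this choice is narrow, so examine a few slides before staining both groups. Expect narrow heads about 8 µm long and roughly 1.5 µm across, with tails of 50 to 55 µm. Much broader heads point to swelling, and much shorter tails point to unstained ends.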